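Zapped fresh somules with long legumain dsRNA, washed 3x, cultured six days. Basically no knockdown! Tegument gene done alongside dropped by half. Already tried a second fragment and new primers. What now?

I'd leave the dsRNA in the culture next time, as the washes are the likeliest problem. In fresh somules, long dsRNA seems to silence mainly through continued soaking, probably because they start swallowing it soon after transformation. A pulse followed by washing can partly silence a tegument gene while barely touching a gut enzyme like legumain, which fits your result. With two fragments and new primers tried, I'd stop redesigning.

Skip the pulse and washes, and keep about 400 worms in 1 ml with 30 µg/ml dsRNA for six or seven days, replacing it at each change. Your tegument knockdown may improve too. Use Basch Medium 169 with 5% serum, and run a little spent medium on a gel to check that the dsRNA survives. Soaking alone doesn't work equally well in every lab, so check it with the comparison below.

The next possibility is that you had an early knockdown which rising transcription overtook by day 6, since legumain expression climbs as somules develop. One batch will separate these ideas. Compare your current protocol, the pulse with dsRNA left in, and soaking alone, sampling on days 2 and 6 against matched irrelevant dsRNA controls. Add cathepsin B1 as a gut positive control, since it silences well. An early drop that disappears means you need sustained dosing, while knockdown only with continued exposure points to delivery. If soaking alone matches pulsing plus soaking, drop the pulse for good. If cathepsin B1 drops and legumain never does, the problem is specific to the target or its assay.

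In that case, check that your primers lie outside both dsRNA fragments, because carried-over dsRNA or its DNA template can be amplified and hide a real knockdown. This matters even more once you leave it in, so wash well at harvest. Look at the raw control Cts too, as values in the thirties make a reduction hard to measure.

If it still won't move, culture the somules for five to seven days before treating, so the gut is more developed and the transcript abundant. A pulse may contribute more at that age, so electroporate at about 125 V with one 20 ms square pulse in a 4 mm cuvette, then continue soaking.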